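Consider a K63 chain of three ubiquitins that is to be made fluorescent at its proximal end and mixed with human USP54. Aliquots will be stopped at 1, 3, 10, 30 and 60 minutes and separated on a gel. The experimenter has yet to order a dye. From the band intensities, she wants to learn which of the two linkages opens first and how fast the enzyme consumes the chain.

Let the proximal and distal bonds break with apparent first-order constants k_p and k_d. Either event destroys a trimer, so its remaining fraction F obeys dF/dt = −(k_p + k_d)F. Hence F = exp(−k_obs·t), where k_obs = k_p + k_d. Proximal cuts release fluorescent monomer and distal cuts release fluorescent dimer, so the earliest products identify the preferred bond.

Now write k_obs ≈ a·c·[E], where c describes cleavage of unlabeled chains under these conditions and a is the label's effect. Fluorescence yields only the product a·c. FlAsH, the convenient dye for tetracysteine tags, impairs USP54, making a less than one by an amount that is not established. Raising [E] restores a normal-looking decay while the inferred c stays too low.

It follows that she needs a label with a near one, and an independent measurement of c. She should couple TAMRA–maleimide to a single cysteine at the proximal C terminus. Before optimizing [E], she should follow both labeled and unlabeled chains by Coomassie in otherwise identical reactions. The ratio k_obs(labeled)/k_obs(unlabeled) then tests whether a is close to one.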